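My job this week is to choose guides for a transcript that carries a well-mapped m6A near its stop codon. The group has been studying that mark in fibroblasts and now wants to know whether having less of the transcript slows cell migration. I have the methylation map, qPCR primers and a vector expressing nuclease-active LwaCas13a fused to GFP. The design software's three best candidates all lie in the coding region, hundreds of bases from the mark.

Covering the methylated adenosine matters when inactive LwaCas13a carries the ALKBH5 catalytic domain on a short linker, because that editor can miss a base just outside its guide. My vector encodes an active nuclease, and its job is to destroy the RNA. No tethered demethylase has to reach the mark, so distance from it is irrelevant. I will check the three candidates for uniqueness, measure knockdown by qPCR against a non-targeting guide, and take the best two into the migration assay.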